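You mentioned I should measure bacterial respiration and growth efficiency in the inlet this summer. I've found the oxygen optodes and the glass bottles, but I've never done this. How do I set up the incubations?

Incubate prefiltered water in the dark at inlet temperature for about 24 hours, measuring oxygen decline in one set of bottles and bacterial production in a matching set. Growth efficiency is production divided by the sum of production and respiration, both in carbon units.

Acid-wash and thoroughly rinse the bottles. Assuming your optodes are sensor spots, glue them in a few days ahead, then calibrate at incubation temperature in air-saturated water and a sodium sulfite zero, applying the salinity correction. Collect about 5 L and filter it gently through prerinsed 0.8 to 1 µm filters to remove most algae and grazers. Count cells before and after, as you'll lose some bacteria too.

Bring the water to bath temperature, then siphon it into four oxygen bottles and six companion bottles, overflowing each and stoppering without bubbles. Add two blanks of autoclaved water, cooled and re-aerated, to check drift. Seawater filtered at 0.2 µm still holds small bacteria that can grow and respire, so using it as the blank could make your rates too low. Submerge everything in a covered bath steady to about 0.1 °C, because temperature swings easily swamp the signal. Log every few minutes, or read every two to three hours, discard the first hour or so, and fit the linear portion. Summer coastal rates are often around 1 to 10 µmol oxygen per litre per day.

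Open three companion bottles at the start and three at the end. Measure production by tritiated leucine uptake if you have access to it. Otherwise, use the increase in cell counts at about 20 fg carbon per cell, which is rougher and tends to underestimate production. Convert oxygen to carbon with a respiratory quotient of 1, and report both assumptions. Efficiencies of 10 to 40% are typical.

Do a trial run first. If the decline can't be distinguished from the blanks, check temperature stability and bubbles, then extend to 48 hours, accepting more community change. If it's still too small, use Winkler titrations on start and end bottles.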